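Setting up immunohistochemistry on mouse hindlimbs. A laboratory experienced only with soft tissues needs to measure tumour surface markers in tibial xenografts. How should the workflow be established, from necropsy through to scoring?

Use EDTA decalcification, and pilot it on spare limbs first.

At necropsy, remove skin and excess muscle without disturbing tumour. Fix in 20 volumes of neutral buffered formalin for 24 to 48 hours. Decalcify in 10 to 14% EDTA, pH 7.4, rocking at room temperature for about two weeks, changing it every two to three days. Confirm completion by radiograph, wash and embed longitudinally.

Cut 4 micrometre sections onto charged slides. If they lift, try overnight retrieval at 60°C. Rabbit primaries avoid mouse-on-mouse background.

Process known positive and negative xenografts with and without decalcification to reveal lost or spurious staining, and include no-primary slides. If an epitope fails, use flow cytometry on fresh tumour.

Score membrane H-scores blind in viable tumour at three levels, averaging per mouse.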